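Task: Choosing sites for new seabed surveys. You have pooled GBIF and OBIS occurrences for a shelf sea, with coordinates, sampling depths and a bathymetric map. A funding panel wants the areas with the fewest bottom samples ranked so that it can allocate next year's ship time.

Flag and retain records deeper than their pixel before ranking anything. Deleting them can remove about half of those with depths, mainly on the shelf, making sampled ground look unvisited. Subtract seabed depth from sample depth, both positive downward. Count differences within the reported depth accuracy as benthic, and flag larger positive ones. Rank areas with and without flagged records, and investigate those that move. Separately, exclude and report the few records claiming over 500 m inside that contour. Findings elsewhere are mixed, so measure both losses on a random subset first.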